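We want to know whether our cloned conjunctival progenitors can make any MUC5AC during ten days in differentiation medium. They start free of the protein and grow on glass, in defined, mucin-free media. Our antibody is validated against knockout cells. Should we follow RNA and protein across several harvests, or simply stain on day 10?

Cross-reaction with other mucins is the common fear, but your knockout validation covers that. You would, though, be inferring synthesis from something accumulated, and levels can conceal rates. Bacteria inside host cells can show unchanging wall label while rapidly adding and removing it.

Conjunctival explant outgrowths likewise stain and secrete after MUC5AC transcripts vanish, so proving continued production there takes a time course against fresh tissue. The likely culprit is mucin made before the period of interest. Your cells begin with none, the medium supplies none, and synthesis at any point in the ten days counts. Any specific signal therefore answers your question.

Stain on day 10. Include your ordinary positive and secondary-only controls, counterstain the nuclei, and report the fraction of MUC5AC-positive cells for each clone.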